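A tuft of stained bristles can remain on cultured inner-ear tissue after the drug cisplatin has destroyed the sensory cell beneath it. Counting tufts therefore modestly overstates survival, and the microscopist must look below the surface for a cell body.

A related error affects nanovials, tiny open cups that each hold one cell and capture the antibody it secretes. During loading, antibody drifts through the shared liquid into other cups, so silent cells appear productive. Immunologists intercept it with a soluble blocker.

One signal outlasts its source and the other leaves it, but both are taken as proof that the source is present.

**Worked case**

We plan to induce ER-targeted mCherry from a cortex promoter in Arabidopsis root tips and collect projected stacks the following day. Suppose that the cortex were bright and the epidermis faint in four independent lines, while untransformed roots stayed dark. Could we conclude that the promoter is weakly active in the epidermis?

The inference runs from a long-lived signal to production on the spot. It fails whenever the two can part company, because the source is then counted in too many places. An epidermal cell may be a silent cup beside a cortical secretor, with plasmodesmata providing the shared liquid. We would risk calling a specific promoter leaky. Dark controls exclude only autofluorescence, and the four lines all share one construct.

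The conclusion is premature, because ER-targeted mCherry can be accompanied by a free form that enters adjacent cells and mimics graded expression. No blocker is available here, so follow the ear microscopist and examine individual planes. At high magnification, expose for the epidermis and focus through its nuclei. Clear ER labelling supports expression. Nuclear and cytoplasmic labelling indicates probable import, though it cannot exclude slight expression. Then drive ER-targeted CFP from the same promoter. At comparable sensitivity, an imported halo should disappear.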